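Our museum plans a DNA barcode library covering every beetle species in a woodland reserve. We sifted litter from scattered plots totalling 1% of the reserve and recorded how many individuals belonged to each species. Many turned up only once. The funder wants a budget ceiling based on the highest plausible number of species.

Plots catch common species and miss many rare ones. With logseries abundances, n individuals yield s = α ln(1 + n/α) species. Solve for α; the reserve then holds S = α ln(1 + 100n/α), leaving U = S − s unseen. Chance in U and error in α add:

Var(S) ≈ U + (U/α − X + x)²α/(s/α − x),

where x = n/(n + α) and X = 100n/(100n + α).

Budget for S + 1.96√Var(S), conditional on the model. Fisher's species-count variance, near α ln 2, ignores how little was sifted, making the margin three to five times too narrow.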